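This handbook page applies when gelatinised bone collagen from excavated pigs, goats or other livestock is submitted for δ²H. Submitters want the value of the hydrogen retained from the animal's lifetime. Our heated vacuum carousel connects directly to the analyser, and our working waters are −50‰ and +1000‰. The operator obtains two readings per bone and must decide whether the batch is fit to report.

1. Weigh two 0.3–0.4 mg aliquots into silver. Include open keratin, caffeine and sealed reference waters to check exchange and calibration.
2. Flush at 200 mL/min for at least 20 minutes and evacuate to clear room moisture.
3. Give each batch one water for two hours at 60°C. Remove the vapour and analyse over chromium at 1100°C, excluding air to prevent further exchange.
4. Expect pairs about 60–65‰ apart, because only about 6% (roughly 5–10%) exchanges. Do not base acceptance on the published 17–25%, even halved. It mostly reflects offline handling and may include re-adsorbed water.
5. Calculate f = pair difference / (1050α), recording the fractionation factor α. Other laboratories' findings are mixed, so verify f for every bone.
6. Accept 5–6% when standards are sound, with precision near 2.5‰. Near zero, check vapour delivery. Well above 11%, check for moisture or contamination.
7. Report (δtotal − f × δexchangeable) / (1 − f), where δexchangeable = α(δwater + 1000) − 1000. Use the measured f, because a borrowed one can shift results by tens of per mil.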